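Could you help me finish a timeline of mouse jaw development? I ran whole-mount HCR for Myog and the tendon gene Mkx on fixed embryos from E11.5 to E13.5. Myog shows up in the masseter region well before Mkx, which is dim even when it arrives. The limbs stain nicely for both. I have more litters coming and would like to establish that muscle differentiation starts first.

Use those litters for HCR on fresh-frozen sections before claiming an order. Fixed whole mounts can miss faint early expression in facial mesenchyme, which would make Mkx look late. Your limb signal shows that the probes work, but it cannot validate a blank jaw, and neither can adding probe.

Stage the embryos morphologically in cold RNase-free PBS, then freeze the unfixed heads in OCT on dry ice. Cut serial 16 µm sections through the entire jaw onto charged slides. Fix these for 15 minutes in cold 4% paraformaldehyde, give them five minutes each in 50%, 70%, 100% and 100% ethanol, and rinse in PBS. Skip protease, prehybridize for 20 minutes at 37°C, and apply both probe sets at 4–16 nM. Amplify as usual, with Mkx in your cleanest channel, and keep confocal settings constant.

Accept signal that exceeds no-probe controls in neighboring sections and several embryos. Include every stage that looked blank, and go younger until the sections are negative too. If both genes first appear together, report their order as unresolved.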